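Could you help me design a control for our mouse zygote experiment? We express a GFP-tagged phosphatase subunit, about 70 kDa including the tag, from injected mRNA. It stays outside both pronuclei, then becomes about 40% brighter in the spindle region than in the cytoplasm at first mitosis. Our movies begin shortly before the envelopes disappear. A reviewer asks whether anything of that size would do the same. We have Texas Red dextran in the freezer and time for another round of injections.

When the envelopes open, soluble molecules enter the former nuclear space, and anything that retains them adds to that signal. A reference separates these contributions only if it does not concentrate there itself.

Your dextran may fail that requirement. In C. elegans embryos, dextrans accumulate in the spindle region on much the same schedule regardless of size, while polyethylene glycol (PEG) does not. Should your dextran also reach 1.4 times the cytoplasmic level, division would wipe out your entire effect. The evidence is narrow, the cause is unknown, and mouse mitosis is fully open, so test the reference in your own cells.

1. Obtain nonreactive rhodamine-PEG. Try 20–40 kDa, since PEG takes up more room than folded protein of the same mass. This size is only an estimate.
2. Inject it alone into the cytoplasm, let it spread evenly, and confirm that intact pronuclei exclude it.
3. Follow it through mitosis. The spindle-to-cytoplasm ratio should climb to about one and stay there. A clear excess means you need another dye or polymer.
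4. Check that level against free GFP in other zygotes. GFP cannot check timing because it enters intact pronuclei.
5. Film the phosphatase with the accepted tracer, and align recordings on tracer entry. Measure mean spindle intensity, excluding any bright pole foci.
6. Because you lack early frames, calculate N(t) in each channel as spindle intensity divided by cytoplasmic intensity in the same frame.
7. Plot both traces and, after PEG plateaus, compute E(t) = N_protein(t)/N_PEG(t). This correction is logical but unvalidated, so report N too. A large gap between them should send you back to the tracer.

If E exceeds one, you can tell the reviewer that passive entry does not explain the signal, although specific binding remains unproven. Use your dextran in a separate group to examine nonspecific accumulation.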